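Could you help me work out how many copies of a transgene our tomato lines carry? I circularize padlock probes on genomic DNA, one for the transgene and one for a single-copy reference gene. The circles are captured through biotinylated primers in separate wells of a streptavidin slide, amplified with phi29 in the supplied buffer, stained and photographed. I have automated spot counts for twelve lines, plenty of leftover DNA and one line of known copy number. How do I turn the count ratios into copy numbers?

Repeat the amplification before taking ratios, because they depend on each circle giving one spot. On streptavidin glass, the supplied buffer lets products spread into dim, ragged shapes with several peaks. Software misses some and splits others, and those errors need not cancel between probes. The essential change is 15% PEG 4000 during amplification, which gives about one bright, round spot per captured circle. Compaction oligonucleotides are much less effective.

1. Capture fresh circles for two hours at 37 °C in 5 mM Tris (pH 7.5), 1 M NaCl, 0.5 mM EDTA and 0.05% Tween-20. Save the unbound fraction and wash twice. About half should bind. Do not dry samples on, as nearly everything would go undetected.
2. For each 50 µl, combine 15 µl of 50% PEG 4000, 5 µl of 10× phi29 buffer, 1.25 µl of 10 mM dNTPs, 1 µl of 10 U/µl phi29 polymerase and 27.75 µl of water.
3. Amplify for two hours at 37 °C, sealed and humidified, and wash twice.
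4. Stain for ten minutes at 37 °C with 100 nM detection oligonucleotide in capture buffer containing 10% dextran sulfate. Wash and image at least three fields at 20×.
5. Calculate total spots as mean spots per field × well area ÷ field area.
6. Measure input and unbound circles by digital PCR across the ligation junction. Total spots ÷ (input − unbound) should approach one for both probes.
7. Confirm that dilutions give a log-log slope near one. Stay within roughly 1 fM to 10 pM, since spots merge above that.
8. Divide each line's transgene-to-reference ratio by that of your known line, then multiply by its copy number. This calibrates ligation and capture differences, which PEG does not remove.

The optimum rests on one slide type, so first check 0, 10, 15 and 20% PEG on yours for count, brightness and roundness.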